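How can a strong effect look feeble? Stimulate monkey blood cells, and some species release interferon in a short burst. Staining detects it only if you trap it inside the cells. Set the trap eight hours later, and much of it has already left.

Or challenge silenced yeast chromatin with an introduced RNA polymerase. Transcription is initially blocked very well, but transcripts creep up with prolonged exposure, possibly through brief openings in the chromatin. Both measurements shrink an effect by catching it too late.

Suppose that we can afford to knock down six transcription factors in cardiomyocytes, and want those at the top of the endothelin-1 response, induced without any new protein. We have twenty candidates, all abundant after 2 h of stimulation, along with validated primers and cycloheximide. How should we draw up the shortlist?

We must rank steps in a cascade that keeps running, and elapsed time can blur their differences. Like the interferon burst, inhibition by cycloheximide can be brief. Like the yeast transcripts, our RNA can build up despite the obstacle, here probably through stress signalling and failed feedback. A late test could spend our knockdowns on downstream factors.

Don't accept resistance at 2 h as proof, even if cycloheximide alone barely moves the transcript. Find each candidate's first rise using 0.5, 1 and 2 h samples. From that point, test endothelin-1 with and without 20 μM cycloheximide, added 10 minutes beforehand, alongside untreated and drug-only cells. Set aside candidates inhibited by 20–80% at 1 h as probably second phase, and shortlist those staying below 20% throughout.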